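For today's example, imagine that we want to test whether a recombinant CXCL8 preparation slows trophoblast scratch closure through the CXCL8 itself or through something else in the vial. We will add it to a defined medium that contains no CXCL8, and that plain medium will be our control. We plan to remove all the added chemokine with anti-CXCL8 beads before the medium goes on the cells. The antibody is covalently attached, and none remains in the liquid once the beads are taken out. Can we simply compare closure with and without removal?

Yes, we can. Recall when thorough blocking causes trouble. With Swan-71 cells in medium from Brucella-infected decidualized stromal cells, a modest amount of antibody against CXCL8 and CCL2 restores closure, while twice as much fails and slows the control. That probably happens because the cells lose a baseline supply they need, though a side effect of the antibody preparation is also possible.

Now look at our example. The control medium has no CXCL8, so complete removal merely returns the test medium to the control's level. And no antibody reaches the cells, so it cannot act on them or mop up anything they secrete later. We have no reason to aim for partial removal.

First, prepare the medium with the recombinant protein and divide it into three portions. Leave one alone, treat one with enough anti-CXCL8 beads to take out all the chemokine, and treat the third with the same amount of isotype beads. That third portion tells us whether handling or nonspecific sticking removes the activity.

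Second, take the plain medium through the same three treatments, so that each test sample has a partner handled the same way.

Third, remove the beads and confirm by immunoassay that the CXCL8 is gone from the depleted sample and remains in the isotype sample.

Fourth, scratch confluent monolayers, rinse off the debris, add the media to replicate wells and take the starting photographs. Photograph the same fields again while the control gaps are still open, and calculate the fraction closed.

Finally, compare everything with plain medium. If specific depletion restores closure and isotype beads do not, attribute the slowing to CXCL8. If the slowing survives confirmed depletion, look for something else in the vial. Go ahead and deplete completely.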